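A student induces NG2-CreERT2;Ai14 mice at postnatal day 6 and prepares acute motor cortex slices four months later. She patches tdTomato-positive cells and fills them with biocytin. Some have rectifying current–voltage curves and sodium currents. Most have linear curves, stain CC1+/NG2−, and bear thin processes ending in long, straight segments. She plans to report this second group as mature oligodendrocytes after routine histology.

Cells chosen by live fluorescence can represent only the stages at which the reporter is visible.

**Question 1. When does this distort a sample, and has it done so here?**

It distorts recordings guided by native GCaMP3 in NG2-CreERT2 mice. That signal weakens with maturation, so myelinating cells tend to be overlooked, and visible cells with linear curves are probably still differentiating, even months after induction. The evidence is qualitative and comes from that one reporter system. This student used tdTomato, which stays bright in myelinating cells, so they were available to her pipette.

**Question 2. How should she complete the histology?**

She should proceed as usual, staining the filled cells for myelin basic protein (MBP) alongside CC1 and NG2, and dividing markers among cells if channels are limited. Using 1% Triton and four nights in primary antibody helps the stain penetrate a thick slice. A negative cell counts only when nearby myelin is stained at the same depth. She should then follow each branch through confocal sections about 0.3 µm apart, since a projection can superimpose another cell's myelin on it.

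**Question 3. What should she call each group?**

The rectifying cells with sodium currents are precursors and should be NG2+/CC1−. Her reading of the second group as mature is sound, because the long, straight segments have the shape of internodes and her reporter gives no reason to expect a shortage of such cells. Continuity with MBP+ sheaths confirms that they are myelinating. Any individual CC1+ cell with only ramified, MBP-negative branches is listed as premyelinating, as it would be in any experiment. She should name the reporter in her methods and go ahead with the planned report, with no need for new mice or a correction for fading.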